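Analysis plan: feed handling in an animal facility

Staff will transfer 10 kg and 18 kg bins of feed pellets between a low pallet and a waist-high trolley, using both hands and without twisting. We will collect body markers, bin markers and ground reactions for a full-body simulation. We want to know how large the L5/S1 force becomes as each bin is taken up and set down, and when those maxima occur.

Hand forces will be measured with a six-axis load cell in each bin handle. Forces, moments and application points will be transformed into laboratory coordinates and applied as external loads, with no bin mass added to the model.

Assigning half the mass to each hand would be simpler, but in paced, symmetric 15 kg lifts it raises table-height peaks by roughly 20–25% and moves peaks towards the ends of handling. Low-shelf pickup can remain accurate. Results vary between laboratories and our loads differ, so these figures are grounds for a check and will not serve as corrections.

We will therefore also run a few trials with mass-based forces and plot L5/S1 force beside the vertical pelvis residual, the artificial force that balances the model. Wherever that residual exceeds 5% of peak net external force at a spinal peak, we will regard the peak as unverified and compare it with its measured-force counterpart.

The bin's vertical trajectory will define each handling phase. We will report first-quarter and last-quarter peaks separately, all taken from the measured-force simulations.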